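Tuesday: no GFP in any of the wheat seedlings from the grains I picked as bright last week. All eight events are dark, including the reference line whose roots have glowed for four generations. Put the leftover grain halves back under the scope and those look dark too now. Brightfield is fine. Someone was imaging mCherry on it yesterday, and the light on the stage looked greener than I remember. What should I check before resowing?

The scope is almost certainly still set for mCherry. GFP needs blue excitation, so green light on the stage points to the wrong cube or LED, and eight events plus previously bright grain halves wouldn't all go dark together. I shouldn't need to resow.

1. I'll switch back to the GFP filter set (about 470 nm excitation and 500 to 550 nm emission) and select the blue LED or GFP preset, if there is one. White paper on the stage should show a blue spot.
2. Next I'll look at a reference root beside a wild type at my usual exposure. If only the reference glows, that settles it.
3. If the light is blue but the root stays dark, I'll check for a separate red emission filter still in the path, then the intensity, camera exposure and eyepiece/camera selector. Yesterday's user can tell me what was changed or removed.
4. Failing that, I'll take the reference and a few grain halves to another scope before doubting the plants.

Meanwhile, I'll keep the seedlings moist, mark today's scores as invalid and rescore once the reference glows. A known bright grain half kept by the scope will make a quick check at the start of each session.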